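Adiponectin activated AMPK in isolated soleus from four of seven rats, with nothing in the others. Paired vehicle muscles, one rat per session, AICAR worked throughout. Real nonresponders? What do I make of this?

I wouldn't call them nonresponders yet. With one rat per session, you can't separate the animal from that day's protein aliquot, incubation or blot. AICAR shows that AMPK can be activated, but it is a strong stimulus that bypasses the receptor, so it doesn't validate the adiponectin.

My first suspect is the protein, whose activity varies with lot, freezing and thawing, and adsorption to plastic. Check whether failures track with vial or age of stock. Use single-use aliquots from one lot in low-binding tubes with BSA carrier, and avoid foaming during gassing. Check the form too, since globular adiponectin is generally more potent in muscle than full-length.

Next is a modest, transient signal against a variable baseline. Stretch or hypoxia raises AMPK phosphorylation in the vehicle muscle and can conceal adiponectin's effect while AICAR still shows. Look for high vehicle values in the three failures. Whole adult soleus is too thick to oxygenate well, so use strips of about 20 to 30 mg at 30°C, gassed with 95% oxygen and 5% carbon dioxide, with 30 to 60 minutes of recovery. Animal state comes third, so standardize feeding, collection time, age and anesthesia.

Before using more rats, rerun all the lysates together for phospho-AMPK Thr172 and phospho-ACC, each against its total protein. ACC often shows the effect more clearly. Plot all seven paired ratios, because a small effect plus noise can easily look like two groups.

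Then run two or three rats per session over a few sessions, using strips for vehicle, AICAR and globular adiponectin at about 2.5 µg/mL for 10 and 30 minutes. Test the same aliquot on C2C12 myotubes. Rats failing together implicate the session or reagent, whereas duplicate strips consistently failing in one rat while its neighbor responds suggest real biology. If soleus stays marginal, try EDL or epitrochlearis, as fast muscle may respond better. Meanwhile, report all seven with the mean effect and confidence interval.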